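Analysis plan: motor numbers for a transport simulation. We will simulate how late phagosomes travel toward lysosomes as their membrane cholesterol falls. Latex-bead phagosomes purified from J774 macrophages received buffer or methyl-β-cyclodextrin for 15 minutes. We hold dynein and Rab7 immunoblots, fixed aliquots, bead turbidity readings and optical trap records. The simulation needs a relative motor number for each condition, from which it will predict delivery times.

The motor input will be dynein signal per bead, treated divided by control. Bead numbers will come from OD600 and a bead standard curve, and only bands in the linear range will qualify.

Rab7 will be tabulated separately. Although it recruits dynein, brief cholesterol extraction can remove about half of it, and of flotillin, while the motor stays attached. Dynein/Rab7 would then read 1/0.5 = 2, and every predicted delivery time would rest on motors that were never added. Because laboratories report mixed results, we will establish retention in our own samples before simulating.

The model also needs a cooperation term, since retained dynein can disperse and transport poorly. We will assess clustering from the standard deviation of dynein staining around at least 20 blinded phagosome outlines per condition. Time above half-maximal load, at matched stall forces, will constrain cooperation, provided treated dynein-coated beads show no direct inhibition.

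We will attribute delays specifically to dispersal only if purified lipophosphoglycan also scatters dynein and impairs transport while cholesterol, Rab7 and dynein demonstrably remain.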